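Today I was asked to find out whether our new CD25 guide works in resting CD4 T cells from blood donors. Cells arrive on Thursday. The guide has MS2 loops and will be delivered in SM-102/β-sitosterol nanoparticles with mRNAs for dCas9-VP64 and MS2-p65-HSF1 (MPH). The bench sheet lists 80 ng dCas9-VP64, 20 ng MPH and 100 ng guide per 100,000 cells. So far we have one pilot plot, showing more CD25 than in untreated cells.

Twenty nanograms looks restrained, but I should do the arithmetic. A sensible opening mass ratio is 0.8 parts dCas9-VP64 to 0.00625 parts MPH to 1 part guide. With 100 ng of guide, that means roughly 0.6 ng MPH. The sheet calls for about 30 times that.

This matters because spare MPH can raise CD25 whatever the guide recognises. Perhaps it acts freely once the loops are full, although that is unproven. Either way, a comparison with untreated cells cannot separate the two sources of signal. I am marking the pilot inconclusive.

Before Thursday, I need individually packaged RNAs, including a scrambled MS2-loop guide and ideally a proven CD25 guide. A premixed stock would lock in the proportion I need to change.

On the plate, dCas9-VP64 stays at 80 ng and guide at 100 ng. MPH will be 100, 20, 5, 1.25, 0.6, 0.3, 0.1 or 0 ng. Every level needs its own scrambled well, and each donor needs untreated cells. Resting cells respond slowly, so I will stain on days three and six, expecting that only a minority may turn positive.

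For the analysis, specific activation equals percent positive with the targeting guide minus percent positive with scrambled. Among doses where scrambled remains around the untreated level, I will pick the lowest giving close to the best difference. The proven guide should set that dose if we have one, and then I can judge ours.

Afterwards I will put all three RNAs into one formulation. If the opening ratio holds, a total mass T splits into 0.443T dCas9-VP64, 0.0035T MPH and 0.554T guide. I will vary T with scrambled particles in parallel. Any renewed background means reducing MPH before anything else and adding an MPH-only well.

The ratio is thinly supported and was tuned on a reporter, so I will repeat this whenever we switch cells, promoter or particles.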